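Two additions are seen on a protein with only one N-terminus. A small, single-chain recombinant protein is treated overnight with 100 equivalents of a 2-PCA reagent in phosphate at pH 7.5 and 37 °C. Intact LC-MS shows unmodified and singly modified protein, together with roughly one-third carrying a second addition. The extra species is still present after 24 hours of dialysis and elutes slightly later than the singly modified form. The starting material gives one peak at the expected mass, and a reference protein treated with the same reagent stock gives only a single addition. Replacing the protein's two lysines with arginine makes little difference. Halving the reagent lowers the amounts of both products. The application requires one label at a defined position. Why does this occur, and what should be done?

Most likely this protein has a second way to react with this 2-PCA. Normally, 2-PCA forms an imine that cyclizes to an imidazolidinone only at the N-terminus, but some proteins also form persistent adducts that don't involve lysine, probably because the local environment makes another residue unusually reactive. That chemistry is uncertain, and even your singly modified protein may be partly labeled at the wrong site.

Also check the mature sequence for an N-terminal glycine, allowing for initiator methionine removal. Its imine can attack another aldehyde in an aldol-type reaction, letting one residue take two labels.

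I would proceed in this order:

1. Map both the singly and doubly modified forms by MS/MS after a short digest of two to four hours, allowing for adducts with and without water loss (18 Da apart).
2. Screen other 2-PCAs, a triazolecarbaldehyde and an oxazoline on small aliquots, since selectivity and stability depend on the protein and reagent together. Compare correctly placed single label after dialysis and incubation under your working conditions.
3. If both labels sit on a terminal glycine, change it to alanine or add a short alanine-led extension, avoiding proline at position two. Confirm methionine removal by intact mass, then repeat the labeling, sampling at 2, 6 and 16 hours.
4. If a label maps internally, substitute that residue instead, suspecting a free cysteine first.
5. If the construct must stay, exploit the retention difference to isolate the single adduct on a shallow gradient. Check its site, homogeneity and stability, since one mass can hide isomers.

Cutting the reagent further will mostly cost yield. If purification is impractical, sortase A labeling is a good fallback because it uses an exposed N-terminal glycine to give one stable amide linkage.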